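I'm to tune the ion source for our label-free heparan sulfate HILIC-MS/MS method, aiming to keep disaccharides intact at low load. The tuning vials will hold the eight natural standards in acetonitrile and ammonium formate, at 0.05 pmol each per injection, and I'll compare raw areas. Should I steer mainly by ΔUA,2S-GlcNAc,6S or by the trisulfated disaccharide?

Picking the weak link in a dilute mixture isn't always a matter of fragility. When a similar compound is added at a fixed level, its background can limit the nearest analyte first. The internal standard ΔUA,2S-GlcNCOEt,6S can do that to ΔUA,2S-GlcNAc,6S, possibly by containing some, and raise the amount needed roughly tenfold.

But the analogue has to be in the vial. These hold the eight natural compounds and solvent, so there is no spike to contribute anything. What I'm adjusting is how roughly the source treats the ions, and the most sulfated species is the natural reporter for that.

I'll steer by the trisulfated disaccharide, choosing settings that give a strong intact precursor with little sulfate loss.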